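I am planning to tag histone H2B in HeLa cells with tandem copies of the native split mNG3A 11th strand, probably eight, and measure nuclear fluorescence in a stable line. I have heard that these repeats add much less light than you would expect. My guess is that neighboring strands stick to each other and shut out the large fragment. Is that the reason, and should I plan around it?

Yes, plan around it. On H2B in HeLa, going from one native strand to four adds only about a third to the brightness. Sticking could be the cause, but that has not been established. The cells might instead contain less tag protein, or too little large fragment.

The remedy works without settling that question. Remove residues 14–16, the Asp-Met-Met tail, from every repeat. Make four versions by ending each repeat with either one or two aspartates, and either keeping phenylalanine 12 or changing it to tyrosine.

Build all four as eight-copy H2B fusions and express them with the large fragment, alongside the native eight-copy array. Divide the green signal by that of a co-expressed reference fluorophore, and examine the highest expressers for aggregates.

In stable cells, you can expect the best redesign to be around nine times as bright as the native array of that length, although brightness will still not rise in proportion to copy number. Make your line with the brightest variant that outperforms the native array and stays free of aggregates.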